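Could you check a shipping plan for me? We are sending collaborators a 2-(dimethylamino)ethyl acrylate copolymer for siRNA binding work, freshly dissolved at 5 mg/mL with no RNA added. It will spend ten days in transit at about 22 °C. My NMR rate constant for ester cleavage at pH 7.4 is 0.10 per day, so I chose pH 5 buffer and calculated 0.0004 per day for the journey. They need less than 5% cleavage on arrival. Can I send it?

Not on that calculation. This polymer's hydrolysis isn't proportional to hydroxide, and pH 5 slows the early phase only about sevenfold. Start from k1 ≈ 0.016 per day. Your budget, B = −ln(0.95) = 0.051, less any existing hydrolysis, then lasts about three days.

A slower phase follows, but measure it before relying on it. Track the cleaved fraction x at pH 5, repeatedly on day one and daily through day ten. Fit −ln(1 − x) with slopes k1 and k2, breaking at t1. Ship only if k1·t1 + k2·(10 − t1), using upper confidence bounds, stays below B.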